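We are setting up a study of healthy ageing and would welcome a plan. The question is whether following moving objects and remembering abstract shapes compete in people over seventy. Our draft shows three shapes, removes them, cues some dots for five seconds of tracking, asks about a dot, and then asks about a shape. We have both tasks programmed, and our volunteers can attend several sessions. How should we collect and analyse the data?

Your shapes arrive before tracking begins and are tested after it ends. That makes the demands unequal: volunteers can concentrate on the dots and let the shapes fade, so tracking may appear untouched even if the capacity is shared. Your dot question may damage shape memory further. Dropping that question or equating difficulty would still leave the unequal timing, so change the trial first.

1. Introduce the shapes and the rings identifying target dots in one display. Start with about 1.2 seconds, and confirm that your volunteers can encode both.
2. Take away the rings and replace the shapes with stationary neutral placeholders throughout the motion. Maintain at least 2.5 degrees between objects.
3. Freeze the dots and present both tests at once. One ringed dot is a target on half the trials, and the restored shapes include a new one on half the trials.
4. With both tests visible, reveal one randomly selected question.
5. Obtain baselines from the same displays by telling volunteers which set to disregard.

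Before the main sessions, tune speed and shape count individually, because an easy task can hide a loss. Give each task about 50 trials over a broad range and 50 near threshold. Target 70% correct, which practice should lift to about 75%.

Spread roughly 250 responses per task and load over each person's visits. Fit individual logistic regressions with task, load and their interaction. Calculate each cost as ln[s/(1−s)] − ln[d/(1−d)], where s and d are single and dual accuracy. For scale, 0.6 corresponds to falling from 75% to 62%.

Confirm that baselines stayed below ceiling and that individuals follow the group's direction. If just one task declines, examine priority before claiming independence. Mutual costs could reflect encoding as well as storage. The evidence behind this approach is modest and concerns colours, so pilot it with your shapes and age group.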